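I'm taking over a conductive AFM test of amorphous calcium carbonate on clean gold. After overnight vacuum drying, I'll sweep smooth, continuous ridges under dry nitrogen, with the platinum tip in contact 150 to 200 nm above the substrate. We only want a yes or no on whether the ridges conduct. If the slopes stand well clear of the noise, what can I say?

With an electrode directly under the specimen, I should ask whether current could reach it without the material's involvement. For small particles it can: leakage of unknown origin sometimes passes for conduction up to about 20 nm. Reports conflict, and at those heights I'd need to check our limit using insulating and conducting references.

My lowest point, though, is over seven times that high, and the figure is the actual tip height. Thick, dry, continuous material is just where this measurement can be read directly. I'll fit the slopes near zero bias and, if they are clear, report that the ridges conduct.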